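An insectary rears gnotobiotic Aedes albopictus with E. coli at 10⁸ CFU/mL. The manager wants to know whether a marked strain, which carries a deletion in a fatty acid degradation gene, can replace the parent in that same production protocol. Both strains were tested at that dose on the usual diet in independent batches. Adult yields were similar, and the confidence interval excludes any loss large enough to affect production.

**1. When would this kind of comparison mislead?**

It can mislead when used to declare a pathway dispensable. A heavy inoculum probably supplies ready-made nutrients, so that claim needs a test near 10³ CFU/mL with growth and colonisation checks.

**2. Does that concern apply here?**

It does not, because the manager only needs the strain to work at 10⁸ CFU/mL. Any nutrients the inoculum provides will also be present in production.

**3. What should the manager do?**

The manager should accept the comparison and adopt the strain for that dose and diet.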